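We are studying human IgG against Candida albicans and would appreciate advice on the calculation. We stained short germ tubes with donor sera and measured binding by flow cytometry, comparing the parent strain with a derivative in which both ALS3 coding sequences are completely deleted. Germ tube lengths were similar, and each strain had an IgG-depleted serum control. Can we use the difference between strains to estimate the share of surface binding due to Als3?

Go ahead and use the untreated mutant as your baseline. Subtract each strain's control fluorescence from its serum readings, and call the parental result P and the mutant result D. The Als3 share is (P − D)/P, leaving D/P for other surface targets.

I would hesitate if you had merely repressed the gene. Knock-downs can keep some protein on the surface, as appears to happen with PfEMP1 in malaria parasites, and antibodies to that residue get counted under other antigens. A knockout or a carefully limited trypsin treatment is then needed to find the true floor. With both coding sequences gone, your strain makes no Als3. A protease would have none to remove and could destroy other epitopes that belong in your baseline.

Calculate the shares separately for each donor, using strains stained in the same run at the same nonsaturating dilution. Leave out sera that barely exceed background on the parent, because their ratios will be unstable. Describe the result as Als3-dependent binding, since deleting a wall protein can alter the exposure of its neighbours.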